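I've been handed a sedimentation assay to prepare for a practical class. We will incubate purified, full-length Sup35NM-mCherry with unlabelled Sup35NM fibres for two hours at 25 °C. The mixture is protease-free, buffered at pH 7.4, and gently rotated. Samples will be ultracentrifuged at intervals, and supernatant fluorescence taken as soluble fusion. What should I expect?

I'm using colour to follow a protein, which fails if the label outlives the attachment. In PET, metal released from dying cells settles in bone and is mistaken for the cells themselves. Something comparable probably explains why [PSI+] yeast usually looks diffuse with this very fusion, so that scoring cells as [psi-] needs GFP or TagRFP-T and a known positive.

But that explanation requires something to cut the protein. Mine starts whole and spends two hours in mild buffer without protease, so the red material in the supernatant will be intact fusion.

I expect that fluorescence to fall as fusion joins the fibres. I'll subtract the buffer blank, divide by the starting value, and plot the result as the fraction still soluble.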